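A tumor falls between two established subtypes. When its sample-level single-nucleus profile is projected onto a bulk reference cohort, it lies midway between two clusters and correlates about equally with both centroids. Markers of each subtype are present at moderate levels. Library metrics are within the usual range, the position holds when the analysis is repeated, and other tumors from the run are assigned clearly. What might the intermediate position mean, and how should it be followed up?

If the profile sums all nuclei, first rule out normal cells pulling it away from its subtype. Recovered nuclei need not reflect each cell type's share of bulk RNA, even with good library metrics. Otherwise, my bet is a mixture of two malignant populations, one of each subtype, whose average lands midway. It could also be a true intermediate state, with the same cells running both programs. Less likely, two patients' material was mixed. Your individual nuclei can separate these.

Remove doublets, correct ambient RNA, and identify malignant nuclei using markers and inferred copy number. Sum only those for each tumor in the run, renormalize and project again. If this tumor now falls clearly in one subtype, favor that call and see which normal cells were abundant. This does not work everywhere, especially for subtypes defined by stromal or immune genes, so check that the clear tumors keep their labels and compare with any matched bulk.

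Then score each malignant nucleus for both subtypes, for example with UCell and about 50 specific genes per subtype, and plot one score against the other. Use the clearly assigned tumors as controls.

Two clouds indicate a mixture, so classify each as its own pseudobulk and report the proportions. Different copy number profiles would suggest subclones. One cloud expressing both programs supports a hybrid state, while a continuous spread suggests plasticity. Check that the pattern holds in deeply sequenced nuclei or small pools, since dropout can hide coexpression.

Should you find two populations, confirm that they share a germline genotype. Then validate with RNA in situ hybridization or immunostaining for both subtypes, ideally in a second region too. While unresolved, report the tumor as intermediate, with both correlations.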